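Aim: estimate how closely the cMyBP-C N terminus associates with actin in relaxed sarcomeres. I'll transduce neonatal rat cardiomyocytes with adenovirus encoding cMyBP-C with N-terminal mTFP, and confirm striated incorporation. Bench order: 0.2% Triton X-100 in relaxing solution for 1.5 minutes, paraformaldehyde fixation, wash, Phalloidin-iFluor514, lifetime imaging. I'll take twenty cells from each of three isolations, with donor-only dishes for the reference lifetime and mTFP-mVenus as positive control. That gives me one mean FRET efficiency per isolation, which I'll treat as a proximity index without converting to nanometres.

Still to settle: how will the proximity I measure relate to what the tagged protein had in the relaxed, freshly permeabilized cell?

The measured proximity should be a reasonable index of what the tagged protein had in the relaxed, permeabilized cell, preserved as a fixed population average.

The step that could have changed it is phalloidin labelling, since phalloidin binds and stabilizes actin and might alter how the cMyBP-C N terminus sits on it. For that to matter, the N terminus would have to be free to redistribute when phalloidin arrives. Here the cells have already been fixed and washed, so the acceptor decorates a crosslinked structure and has little opportunity to rearrange it.

The state being fixed is also the intended one. Relaxing solution supplies ATP and keeps calcium low during permeabilization, and 1.5 minutes in Triton should leave cMyBP-C anchored to the thick filament through its C terminus. Crosslinking is not instantaneous and may shift the absolute efficiency somewhat, but I am not converting that value into a distance or a bound fraction. Donor-only dishes processed the same way account for the effect of fixation on the mTFP lifetime itself.

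I'll calculate efficiency from striated regions as one minus the ratio of the lifetime with phalloidin to the donor-only lifetime, then average the twenty cells within each isolation, giving n = 3. A consistently shortened lifetime will mean that some of the tagged N termini lay within FRET range of actin in the relaxed sarcomere.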